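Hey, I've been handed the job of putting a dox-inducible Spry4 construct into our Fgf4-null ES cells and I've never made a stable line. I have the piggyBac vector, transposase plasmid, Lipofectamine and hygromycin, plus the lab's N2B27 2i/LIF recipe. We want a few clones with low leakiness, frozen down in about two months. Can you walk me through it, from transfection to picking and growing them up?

Two months is realistic. Grow the cells on gelatin in 2i/LIF plus 10% ES-qualified FBS throughout, because Fgf4-null cells can slow badly in long-term serum-free culture. Use tetracycline-free serum, and check that your vector includes rtTA.

- First, run a hygromycin kill curve at 50 to 300 µg/ml, choosing the lowest dose that kills everything within a week.
- Transfect about 300,000 cells per six-well with 1 µg vector, 0.5 µg transposase and 4 µl Lipofectamine 2000, or your version's recommended amount. Change the medium after six hours. Include untransfected and no-transposase controls.
- At 48 hours, replate several dilutions into 10 cm dishes and select for 7 to 10 days. Freeze some of the pool as insurance.
- Pick 24 well-separated colonies with a P20, dissociate in Accutase and transfer to 96-well plates. Expand through 24-well plates, splitting by density.
- Around week five, test duplicates with and without 1 µg/ml dox for 24 hours by qPCR or western. Keep clones that induce strongly and match the parental line without dox.
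- Test the best three or four for mycoplasma, check their karyotypes, and freeze at least five vials each in 10% DMSO.

If every clone leaks, repeat with less vector to reduce copy number. For signalling experiments, remove serum at least a day ahead, wash out 2i and supply FGF4.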